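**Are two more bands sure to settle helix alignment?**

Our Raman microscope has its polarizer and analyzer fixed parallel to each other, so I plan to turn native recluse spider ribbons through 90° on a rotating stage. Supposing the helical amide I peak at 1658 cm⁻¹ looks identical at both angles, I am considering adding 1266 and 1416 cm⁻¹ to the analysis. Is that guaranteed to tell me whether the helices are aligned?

**Best answer**

No, but add them anyway. Without them you could call the helices random when their orientation is unresolved. In this silk, helical amide I can show no preference while those bands are clearly polarized along the ribbon. Turning the sample makes the same comparison as turning the optics.

The extra bands cannot guarantee an answer because their polarization has more than one possible source. They may reflect aligned α- and 3₁-helices whose amide I contributions cancel. They may instead contain signal from aligned sheets, turns or side chains, with the helices largely unoriented.

Measure several ribbons lying along and across the polarization, returning to the same spot after rotation. Fit each pair with common positions, widths and shapes, and use heights to obtain P = (I∥ − I⊥)/(I∥ + I⊥) for all three bands. Then change the number and widths of adjacent peaks, treating polarization that comes and goes as inconclusive.

If all three are near zero, state that no helix alignment is detectable. If the added bands remain polarized, call orientation unresolved and pursue diffraction or orientation-sensitive NMR.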